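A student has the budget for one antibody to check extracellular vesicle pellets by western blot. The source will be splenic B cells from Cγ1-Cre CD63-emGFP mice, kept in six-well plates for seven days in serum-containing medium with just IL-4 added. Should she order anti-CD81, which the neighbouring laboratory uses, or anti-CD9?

Borrowing a neighbour's marker assumes that tetraspanins are interchangeable, but in these cultures detection depends on the stimulus. A band requires enough of that particular protein in the pellet for its antibody to detect. LPS plus IL-4 meets this requirement for CD9, CD81 and CD63, whereas IL-4 alone reliably meets it only for CD9. Missing CD81 therefore cannot condemn her pellet. The pellet also collects material from serum, so she must measure that contribution by incubating and pelleting an equal volume of cell-free medium. She should order anti-CD9 and require a band clearly above that blank.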